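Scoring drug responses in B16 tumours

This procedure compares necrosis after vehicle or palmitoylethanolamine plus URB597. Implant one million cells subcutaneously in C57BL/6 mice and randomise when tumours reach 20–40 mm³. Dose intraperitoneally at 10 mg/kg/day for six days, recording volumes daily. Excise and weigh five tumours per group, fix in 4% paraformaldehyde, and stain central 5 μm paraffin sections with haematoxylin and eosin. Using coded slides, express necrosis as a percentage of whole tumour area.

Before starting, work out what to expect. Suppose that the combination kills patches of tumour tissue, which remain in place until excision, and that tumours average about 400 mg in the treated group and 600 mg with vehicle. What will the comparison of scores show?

Expressing necrosis as a percentage corrects for section size, but it isolates drug killing only if spontaneous necrosis occupies the same fraction in both groups. B16 tumours develop necrosis as they outgrow their blood supply, so the larger vehicle tumours probably have a higher background. That error does not cancel, and it works against the treatment.

Its size can be roughly estimated. Spheres of 400 and 600 mg have radii of about 4.6 and 5.2 mm. With an illustrative viable rim of 3 mm, their necrotic cores would occupy about 12% and 18% of a central section. Real necrosis is patchier, but this suggests a handicap of several percentage points. Slight drug killing could be hidden, whereas patches covering an additional 15–20% of the section would comfortably exceed it. Central sections also overrepresent the core, but do so in both groups, and the dead patches remain available for scoring.

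The likeliest result is therefore a higher necrotic percentage with the combination, against an appreciable vehicle background. The difference will probably understate the killing somewhat, and similar scores would not exclude a small effect. Plotting necrosis against tumour weight will help show whether treated tumours are more necrotic than their size predicts.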